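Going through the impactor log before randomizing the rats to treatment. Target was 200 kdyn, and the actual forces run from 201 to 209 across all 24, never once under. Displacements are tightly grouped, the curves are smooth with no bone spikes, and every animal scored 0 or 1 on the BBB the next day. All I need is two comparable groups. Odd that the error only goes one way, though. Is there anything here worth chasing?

No, that is normal for a force-controlled impactor. The tip reverses only after the sensor reaches the target, so it always overshoots slightly, and yours is under 5%. Tight displacements, clean curves and day 1 BBB scores of 0 or 1 all indicate consistent injuries, so keep all 24.

1. Sort the rats by actual force, within sex and surgery day if those vary.
2. Pair neighbors and randomly assign one of each pair to each treatment.
3. Confirm that mean force, displacement, weight and BBB are similar, and report them by group.
4. Have a colleague hold the code so that dosing and scoring stay blind.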